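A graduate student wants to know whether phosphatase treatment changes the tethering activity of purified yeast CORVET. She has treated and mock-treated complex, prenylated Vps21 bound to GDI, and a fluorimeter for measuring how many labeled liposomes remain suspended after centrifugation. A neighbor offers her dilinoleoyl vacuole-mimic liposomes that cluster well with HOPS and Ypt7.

**1. Should she use the offered liposomes?**

She should make her own. Such mixtures usually contain 1–2 mol% PI3P, whereas efficient CORVET tethering takes about 10. Both samples could read near background, hiding any phosphatase effect. HOPS tolerates varied lipids, so its success validates only the procedure.

**2. What should she make, and could she simplify it?**

She should raise long-chain PI3P to 10 mol% by lowering PC. Dilinoleoyl PC, PE, PS and PA then contribute 37.6, 18, 4.4 and 2 mol%, respectively. Soy PI contributes 18, ergosterol 8, and diacylglycerol and fluorescent PE 1 each. Neither plain dilinoleoyl PC/PE nor a palmitoyl-oleoyl version works, even with abundant PI3P.

**3. How can she check that the membranes suit her experiment?**

She should incubate Vps21-loaded liposomes (0.17 mM lipid) with 100 nM mock-treated CORVET for 10 minutes at 27 °C, then spin at 2,500 × g for 5 minutes. The tethered fraction, 1 − (supernatant fluorescence / starting fluorescence), should clearly exceed buffer-only and Rab-free controls. Because 10 mol% is only a roughly established working level, a PI3P titration is worthwhile.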